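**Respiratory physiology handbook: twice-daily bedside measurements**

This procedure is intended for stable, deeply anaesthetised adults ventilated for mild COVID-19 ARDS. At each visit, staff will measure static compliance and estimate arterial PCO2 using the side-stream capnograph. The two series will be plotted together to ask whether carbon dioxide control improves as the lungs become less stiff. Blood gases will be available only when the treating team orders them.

Measuring static compliance already requires a passive patient and an inspiratory pause. A longer pause also gives a much better arterial PCO2 estimate than ordinary end-tidal readings, which dead space pulls down by about 11 mm Hg in non-severe COVID-19 ARDS. That deficit varies, so a changing gap could pass for a change in arterial PCO2.

1. **Confirm eligibility.** The circulation must tolerate apnoea. Use blood gases in severe ARDS, instability, hypocapnia, obstructive disease, embolism or brain injury, because accuracy there is unproven.
2. **Measure compliance as usual, then let ventilation settle.** This keeps the mechanics comparable between visits.
3. **Set 10 breaths per minute and an inspiratory-to-expiratory ratio of 1:2.** These settings provide the necessary 4-second expiration.
4. **Hold at end-inspiration for a timed 10 seconds.** Other durations may not give the same agreement.
5. **Record PCO2 at the end of the first exhalation.** On this breath the average deficit is entirely removed. The value lies about 1–2 mm Hg above pre-hold arterial PCO2, and the standard deviation falls from around 6 to 3.
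6. **Reinstate the prescribed settings.** The temporary rate could otherwise underventilate the patient.
7. **Verify the procedure in several patients when gases are ordered.** After the blood is drawn, record an ordinary breath, a 4-second expiration alone and the full manoeuvre. If the long expiration matches by itself, the hold is unnecessary. If neither matches, rely on blood.
8. **Do not interpret a closed gap as lung recovery.** Alveoli may reopen during the hold, but it is also possible that retained CO2 merely balances continuing dilution.

When only the full manoeuvre matches, plot its reading against compliance, allowing about 8 mm Hg of error either way for single points. Request a blood gas whenever an error that large would change management.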